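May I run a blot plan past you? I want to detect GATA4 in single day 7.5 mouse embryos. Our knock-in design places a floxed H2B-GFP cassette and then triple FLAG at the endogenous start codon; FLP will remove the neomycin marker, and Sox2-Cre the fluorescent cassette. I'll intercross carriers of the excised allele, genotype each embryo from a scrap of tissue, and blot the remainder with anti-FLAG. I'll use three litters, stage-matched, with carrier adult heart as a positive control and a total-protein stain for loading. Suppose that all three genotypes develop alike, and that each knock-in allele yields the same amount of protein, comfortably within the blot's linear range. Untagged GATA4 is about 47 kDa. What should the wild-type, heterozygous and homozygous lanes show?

You should see no specific band in the wild-type lanes, one band at roughly 50 kDa in the heterozygotes, and the same band about twice as strong in the homozygotes, after normalising to total protein.

Anti-FLAG sees only tagged GATA4, so the heterozygote's untagged 47 kDa protein won't give a second band. Triple FLAG adds about 3 kDa, with a little more from any translated loxP sequence. The GFP cassette is already gone from the allele the parents transmit, so it contributes nothing, and the embryonic band should line up with the one from carrier heart.

Might the tag impair GATA4? To upset this comparison, it would have to change the amount of protein or the tissues that make it. Your homozygotes, which have only tagged GATA4, develop like their littermates, and each allele yields the same amount, so that isn't a concern for this blot. With signals in the linear range, I'd expect a ratio of about 0:1:2.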